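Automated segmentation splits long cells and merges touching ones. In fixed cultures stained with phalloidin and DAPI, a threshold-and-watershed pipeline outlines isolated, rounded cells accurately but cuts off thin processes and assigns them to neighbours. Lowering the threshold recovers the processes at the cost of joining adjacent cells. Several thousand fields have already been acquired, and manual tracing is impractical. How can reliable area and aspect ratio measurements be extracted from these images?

The best option is to replace the threshold with a learned segmenter such as Cellpose, fine-tuned on your own images using phalloidin and DAPI together. A single threshold cannot decide both which pixels are cell and which cell owns them, so further adjustment will only trade one error for the other.

Choose 20 to 30 fields spanning the conditions, densities and shapes, correct the pretrained model's outlines, and retrain. Correct every cell in each training image, including its processes, because anything unlabelled is learned as background. Small crops keep this manageable. Add examples of the remaining failures and repeat before running the whole set with fixed settings. If very long cells still fragment, try Omnipose, which was designed for elongated shapes.

Without training, the best alternative is nucleus-seeded propagation in CellProfiler, and it may suffice for sparse cultures. Correct uneven illumination, identify nuclei in DAPI, then use IdentifySecondaryObjects with the Propagation method and a permissive phalloidin threshold. Start with regularisation at 0.05, lowering it to make boundaries follow intensity more closely. Each nucleus yields one cell, which prevents most splitting and merging, although binucleate cells need separate handling.

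Neither method can reliably assign processes that overlap in a single stain. Exclude cells touching the image border, record how much of each outline contacts neighbours, and check that the conclusion holds among cells with little contact. Report exclusions by condition, since these filters tend to remove large, long cells.

Validate on 100 to 200 hand-traced cells from fields not used in training, comparing area and aspect ratio directly. Overlap scores can look excellent even when thin processes are missing. Calculate aspect ratio from the fitted ellipse, and add solidity or skeleton length for curved or branched cells, which ellipses describe poorly. Finally, summarise by independent culture for statistical testing.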